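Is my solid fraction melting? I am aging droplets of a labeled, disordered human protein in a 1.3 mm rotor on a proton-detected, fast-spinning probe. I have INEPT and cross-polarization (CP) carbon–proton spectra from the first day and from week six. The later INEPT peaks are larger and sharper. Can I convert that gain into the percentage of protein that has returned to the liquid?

That percentage could report melting that never happened. INEPT can strengthen despite accumulated solid, probably because the remaining liquid protein tumbles faster and loses less signal during transfer.

Measure proton and carbon T2 in fresh and aged droplets. Divide each integral by exp(−tH/T2H − tC/T2C), where tH and tC total each nucleus's transfer delays, including the return transfer. Only then compare mobile populations.

Give CP its own curve, since solid can form within hours and level off while INEPT keeps climbing. Labs report mixed results, so check whether this correction removes your gain.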